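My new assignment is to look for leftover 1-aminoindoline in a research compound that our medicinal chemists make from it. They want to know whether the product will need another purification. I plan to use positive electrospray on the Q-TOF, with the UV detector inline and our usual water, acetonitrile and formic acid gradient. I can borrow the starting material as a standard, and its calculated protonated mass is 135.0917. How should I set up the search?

I should extract 133.0760 alongside 135.0917 and let a fresh standard tell me which to measure. The lower mass is [M+H]⁺ minus 2.01565, the mass of two hydrogen atoms. Indapamide impurity C can appear mainly in that form, at 147.0917 with only a weak 149.1073. The pattern is established only for that compound, but mine is also a free N-aminoindoline, and another trace costs me nothing. Leaving it out could mean telling the chemists that their product is clean when I have overlooked most of the signal.

I'll start by dissolving some starting material right before the run and acquiring full scans at low collision energy. Each mass gets its own chromatogram, initially ±0.003 Da, and I'll line both up with the UV trace.

That injection also gives me the retention time, which I need for identification. The corresponding aminoindole would protonate to exactly 133.0760, so accurate mass cannot tell me which compound I have. If anyone has 1-aminoindole, I'll inject it and make sure the two separate.

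There are three outcomes to plan for. If the standard gives no 133.0760, or gives it away from the main UV peak, I'll stay with 135.0917. If it gives nothing but 133.0760, the borrowed bottle may have oxidised, so I'll use that ion once NMR or a new lot has verified the material. If both ions track the UV peak, I'll spike the product solution, try 133.0760 first, and keep whichever repeatedly gives the better signal-to-noise ratio.

Before putting a number on the residue, I'll confirm that the ion ratio holds across my calibration levels and throughout the sequence. Then I'll quantify the peak at the standard's retention time. If it exceeds the chemists' limit, the product goes back for purification, and otherwise I'll pass it for residual starting material.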